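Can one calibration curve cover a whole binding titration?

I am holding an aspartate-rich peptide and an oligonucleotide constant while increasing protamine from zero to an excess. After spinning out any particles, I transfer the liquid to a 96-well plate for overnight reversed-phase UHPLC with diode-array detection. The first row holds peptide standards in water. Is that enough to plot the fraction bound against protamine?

It may not be. With little protamine, acidic peptide can stay in the instrument until the next injection, even with stronger gradients, so response could vary along your titration. Add 10 µL of 1.5 mg/mL protamine to 190 µL of every standard and particle-free sample. That 75 µg/mL is only lightly tested, so confirm that a protamine-only blank after your highest spiked standard shows negligible peptide and that further protamine leaves the area unchanged. Otherwise, try more. The wells must stay clear, and the two compounds must elute separately.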